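Assays that work by binding count exposed sites, and overlook covered ones. Antibodies, for instance, can barely see HIV capsids in a cell nucleus, because a host protein coats them. The weak staining looks like capsid loss until the sites are laid bare.

Amyloid researchers face something similar. With certain polymer present, amyloid-beta can assemble into abundant fibrils that scarcely light up their reporter dye, perhaps because the polymer occupies their surface. In each case, an apparent absence calls for another way of looking.

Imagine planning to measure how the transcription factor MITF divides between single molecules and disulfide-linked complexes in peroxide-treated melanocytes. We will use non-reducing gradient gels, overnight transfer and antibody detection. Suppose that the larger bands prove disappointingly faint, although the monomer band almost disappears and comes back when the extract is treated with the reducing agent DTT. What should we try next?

Signal would be leaving one place without arriving at another, in an assay that depends on recognising a chemically altered target. Concealment produces just that imbalance. Like the capsids and fibrils, the monomer may be where it always was, probably masked by some unidentified modification. Chasing better transfer of the supposed complexes could waste weeks.

The evidence is qualitative, but most MITF can indeed remain monomer-sized and undetected until reduced. Unlike uncovering a capsid, however, reducing an extract destroys the structures being counted. The next experiment is therefore a diagonal gel. Block free thiols before lysis and separate the proteins unreduced. Cut out the lane, bathe it in 500 mM DTT at 65 °C for 15 minutes, lay it across a second gel, run and blot. Compare the monomer spot on the diagonal with the spots level with it, which came from complexes, to estimate the split.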